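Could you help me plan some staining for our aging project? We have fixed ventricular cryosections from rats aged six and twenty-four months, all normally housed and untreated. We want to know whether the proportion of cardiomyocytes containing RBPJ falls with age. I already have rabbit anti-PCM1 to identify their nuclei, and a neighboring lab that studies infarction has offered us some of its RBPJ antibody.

Your reference hearts are uninjured adults, so they probably have little Notch activity. An antibody that performs well on infarcts may fail there. Ask whether the gift is T6709, whose signal follows Notch activation and can be nearly absent from resting myocardium that contains RBPJ. With it, an age difference in signaling could pass for a difference in protein.

I would proceed as follows.

1. Obtain an antibody against total RBPJ, such as rabbit monoclonal D10A4, and confirm rat reactivity.
2. Replace PCM1 with mouse anti-α-actinin, wheat germ agglutinin and DAPI. Keeping two rabbit primaries would require direct conjugation or validated sequential staining.
3. Pilot sections with and without retrieval. Use a 5% BSA block, D10A4 at 1:300 overnight at 4°C, and fluorescent secondaries for an hour at room temperature.
4. Compare positive fractions of cardiomyocyte nuclei, animal by animal.

The evidence is chiefly from chromogenic mouse staining, and not every lab agrees. Try both antibodies on adjacent young-rat sections, and require clear nuclear staining before using the aged samples.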